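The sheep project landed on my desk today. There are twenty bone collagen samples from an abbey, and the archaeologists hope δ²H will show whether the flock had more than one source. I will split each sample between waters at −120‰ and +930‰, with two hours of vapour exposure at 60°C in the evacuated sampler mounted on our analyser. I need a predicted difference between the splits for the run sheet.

I am writing down 60–65‰, because about 6% of collagen hydrogen (roughly 5–10%) exchanges in this online arrangement, and 0.06 × 1050 = 63. Discounting the textbook 17–25% for mild heating would be the wrong starting point. That range largely reflects offline handling, perhaps including moisture taken up again, and even half of it overshoots.

I will correct each sheep using its measured fraction, f = split difference / 1050, taking the fractionation factor as 1. Labs disagree here, so my first pairs must test the prediction.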